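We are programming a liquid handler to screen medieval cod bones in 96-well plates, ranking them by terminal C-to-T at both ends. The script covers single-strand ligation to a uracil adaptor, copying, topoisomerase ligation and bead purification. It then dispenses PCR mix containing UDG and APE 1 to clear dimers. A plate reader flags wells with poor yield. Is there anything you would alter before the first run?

Remove both enzymes from the mix, and load an HPLC-purified, 5′-phosphorylated adaptor with dSpacer, an abasic analogue, where the uracil was. Digestion also hits uracils in cod DNA and can flatten 3′ C-to-T even though copying comes first. Your plate reader would miss this, and mapping and 5′ damage could look fine too.

Use uracil-tolerant polymerases throughout. Reserve wells for blanks and diluted extract, because dSpacer lets more dimers through at very low input. Experience with this is limited, so confirm damage at both ends from one column before running whole plates.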